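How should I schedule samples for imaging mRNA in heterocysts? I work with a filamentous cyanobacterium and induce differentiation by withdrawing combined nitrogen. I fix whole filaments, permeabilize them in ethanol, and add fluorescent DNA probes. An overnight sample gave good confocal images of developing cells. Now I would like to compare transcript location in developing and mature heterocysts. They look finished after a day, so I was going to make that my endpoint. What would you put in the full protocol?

Heterocyst labeling does not necessarily decline steadily with age. It can be dependable up to roughly 20 hours, disappear near 24, and be back in mature cells near 48. Your endpoint could thus be the worst time to look. A fresh envelope that later grows leaky is the likely cause, although this is an inference.

1. Keep collecting after a blank. Take developing cells at 8–20 hours, look for the gap near 24, and take mature cells near 48. Pilot some intervening times. This schedule has support from only one Anabaena strain and protocol, and the start of recovery is unknown.

2. Decide each cell's stage without the probe image. Both stages have lowered pigment fluorescence, but mature cells also show a thick envelope in brightfield. A positive cell on day two is not automatically a new proheterocyst. Give the labeled fraction for both classes at every time.

3. Pick a plentiful transcript, preferably 1,000 bases or longer, and use 40–48 TAMRA-labeled 20-mers.

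4. Follow formaldehyde fixation with three consecutive periods in 70% ethanol: one hour at room temperature, 3–5 hours at 4°C, and a final hour at room temperature.

5. Use the 561 nm laser, recording TAMRA at 565–580 nm and pigments at 660–700 nm.

6. Correct vegetative cells as probe − k × pigment, obtaining k from the same channel ratio without probes. Heterocysts have a different, unstable ratio, so use unprobed heterocysts of matching stage and make only approximate intensity comparisons.

7. Verify specificity in a mutant missing the sequence you probe. A downstream insertion can leave the signal intact.

8. Wherever heterocysts are dim, check entry with a ribosomal RNA probe and assay the mRNA another way before claiming that expression stops and restarts.

When you compare locations, say that the mature pattern describes the cells that labeled, which might be just the older ones.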